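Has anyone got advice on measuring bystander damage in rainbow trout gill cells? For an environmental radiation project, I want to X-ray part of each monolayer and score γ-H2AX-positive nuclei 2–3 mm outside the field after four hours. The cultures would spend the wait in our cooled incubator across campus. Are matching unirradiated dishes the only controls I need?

You also need dishes that stay put. Movement lowers distant γ-H2AX, relative to the field border, in brain endothelial monolayers at 30 minutes. For trout cells at four hours, that remains an open question.

Compare carried and stationary cultures, each with unirradiated controls, in at least three independent runs, matching medium, holding conditions and timing. Blindly score control-subtracted positive percentages in your band, without border normalisation. Trust the trip only if both clearly exceed controls and agree within a margin chosen beforehand. Otherwise, hold cultures motionless at their growth temperature until fixed.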